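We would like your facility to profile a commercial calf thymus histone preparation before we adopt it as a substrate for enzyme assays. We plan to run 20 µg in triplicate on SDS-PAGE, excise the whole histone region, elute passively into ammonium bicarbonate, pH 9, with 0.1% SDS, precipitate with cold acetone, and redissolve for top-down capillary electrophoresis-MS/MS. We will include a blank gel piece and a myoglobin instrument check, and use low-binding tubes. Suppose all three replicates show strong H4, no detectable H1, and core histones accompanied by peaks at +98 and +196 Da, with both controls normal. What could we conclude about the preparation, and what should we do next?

What reaches the capillary is the part of your preparation that survives a gel, elution, precipitation and redissolution, and histones need not survive these equally. H4 is small and should diffuse out readily. H1 is larger, runs well above the core histones at around 30 kDa apparent mass, and could be missed at excision or recovered poorly. Its signal is also divided among several variants. Strong H4 therefore would not establish enrichment, and undetected H1 would not establish absence.

The mass ladder suggests one and two additions of the same thing, but 98 Da has several possible identities. Phosphorylation adds 80, so it is a poor fit. Sulfuric or phosphoric acid clings to basic proteins and adds about 97.97 Da, and could come from the supplier or your processing. Acetone can also condense to mesityl oxide, which adds covalently to protein nucleophiles, giving about 98.07 Da. Carrying a pH 9 eluate of lysine-rich proteins into acetone makes that a real risk. The distinction matters because salt can be removed, while blocked lysines could spoil an enzyme substrate.

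Your controls would not settle this. The blank argues against background contamination but contains no protein to modify. Myoglobin shows that the instrument works, but has not been through the extraction. Low-binding tubes reduce only one kind of loss, and triplicates reproduce a systematic artifact faithfully. You could conclude that the detected core histones are present, but little about their proportions or original modification state.

I would next analyze the original material by CE-MS/MS after simple reversed-phase desalting, with no gel, alkali or acetone, and run a stained lane alongside to look for H1. If the extra peaks vanish, they were processing products or removable adducts, and are no reason to reject the lot. If they persist, use accurate mass and fragmentation to distinguish residual salt from covalent modification, and change supplier if the latter affects your target residues. If H1 appears by either method, the original workflow missed it; if neither shows it, treat the preparation as H1-poor.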